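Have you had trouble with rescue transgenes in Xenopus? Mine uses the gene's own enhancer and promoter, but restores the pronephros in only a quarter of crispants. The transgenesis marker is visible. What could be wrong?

If these are F0 animals, mosaic expression is the likeliest explanation, and rescue in a quarter can be a real result. A visible marker doesn't prove that the transgene is active in the kidney. Check the guide sequence first, though, because that takes only minutes.

1. The transgene may miss the pronephros. Stain for a tag or a transgene-specific transcript and see whether rescue tracks expression. If so, target the ventral vegetal blastomeres, especially V2 at eight cells, or use embryos from an established line.

2. Cas9 may be cutting your rescue construct. If it contains the target, introduce silent changes in the PAM or seed, or use a guide spanning an intron-exon junction absent from the cDNA.

3. Expression may be too weak or late. Compare a reporter with the native gene from about stage 12.5 through tailbud stages. If it lags, or the enhancer depends on the missing protein, try a larger fragment or another early kidney driver. An enhancer trimmed close to its conserved core may rescue only weakly, so in that case test one with a few kilobases of native flank.

4. Some defects may reflect toxicity or off-target cutting. Confirm the phenotype with a second guide, and test the transgene alone for overexpression effects.

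Next time, inject Cas9 on one side, compare against marker-only crispants, and score blind with 3G8 and 4A6 staining around stage 40. As a fallback, titrate guide-resistant mRNA from roughly 50 to 500 pg. Good rescue would point to transgene delivery or regulation.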